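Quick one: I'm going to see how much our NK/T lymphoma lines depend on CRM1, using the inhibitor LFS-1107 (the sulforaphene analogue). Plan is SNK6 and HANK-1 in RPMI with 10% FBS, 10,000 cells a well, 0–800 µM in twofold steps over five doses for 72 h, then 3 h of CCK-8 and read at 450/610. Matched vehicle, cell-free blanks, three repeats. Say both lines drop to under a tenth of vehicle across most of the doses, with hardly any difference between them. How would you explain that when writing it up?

Five twofold doses ending at 800 µM put the lowest treatment at 50 µM. Potent covalent CRM1 inhibitors generally act in cells at nanomolar to low micromolar concentrations, so the whole series probably lies beyond target saturation. What matters is where the remaining compound goes.

Assuming 100 µL per well, there are 5–80 nmol of isothiocyanate. Some may precipitate at the top doses, and some will bind serum albumin, but 10% FBS supplies only a few tens of micromolar albumin, with limited capacity to trap it covalently. The rest can enter cells, where 10,000 cells hold roughly 0.02–0.05 nmol of glutathione. Even the lowest dose is therefore about a hundredfold excess. Glutathione conjugates form and are exported, draining the pool, and further compound modifies cysteines on tubulin, mitochondrial proteins and enzymes. CRM1 takes up a negligible share. At these doses, general electrophile toxicity is likely to be sufficient to kill cells regardless of their CRM1 dependence.

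The final number comes from cellular reduction of WST-8, which falls with redox exhaustion as well as cell loss. Cell-free blanks cannot correct for this, although after 72 hours such a low signal probably reflects real death. With both lines at the assay floor, even a large difference in sensitivity would be hidden.

The write-up should say that LFS-1107 reduced metabolic viability by over 90% at most concentrations tested between 50 and 800 µM, probably with substantial nonspecific toxicity. It cannot establish CRM1 dependence or equal sensitivity. Check whether nM was intended, then repeat from roughly 1 nM to 10 µM with selinexor as a comparator. Attribution to CRM1 needs nuclear retention of a cargo such as IκBα at the inhibitory doses, ideally with protection by CRM1 C528S.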